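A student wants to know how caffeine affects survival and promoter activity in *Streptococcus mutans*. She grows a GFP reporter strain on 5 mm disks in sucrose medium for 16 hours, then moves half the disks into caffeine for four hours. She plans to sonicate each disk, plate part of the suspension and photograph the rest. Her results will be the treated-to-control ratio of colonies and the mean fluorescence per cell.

A colony arises from one viable particle, whether that particle holds one cell or a thousand. The procedure follows from this.

1. Suppose a suspension holds N living cells, with a fraction f in clumps averaging m cells. Treating the rest as single cells, the expected count is C = N(1 − f + f/m).

2. For large clumps, C is approximately N(1 − f). The measured ratio is therefore the true ratio multiplied by (1 − f in treated samples)/(1 − f in controls). If half the treated cells stayed clumped and controls dispersed fully, caffeine would seem to kill about half even if it killed none.

3. The true mean fluorescence is (1 − f)S + fA, where S and A are the means for free and clumped cells. Measuring only free cells misses f(A − S), which understates induction if the clumped cells respond most.

4. Both measurements thus need f to be small in every group. Identical sonication does not ensure this. Caffeine can strengthen a biofilm within four hours, apparently by inducing the lectin GbpC, which ties cells to existing glucans. A routine just sufficient for controls then leaves treated cells clumped, so the toughest condition must set the duration.

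5. To find that duration, give treated and control pilots 4, 8, 12 or 16 cycles, each 10 seconds on and 10 seconds off. Use 750 µl of buffered saline per disk in an ice-cold cup horn at full amplitude.

6. Estimate f in at least three transmitted-light fields as the area of objects larger than pairs over total cell area. This underestimates thick clumps.

7. Apply to all disks the shortest duration that makes f similarly low everywhere. Twelve cycles is a reasonable first guess.

8. The argument assumes that sonication preserves N and brightness, so verify that control viability and fluorescence have not fallen.

These biases are reasoned predictions, and the evidence for toughening comes from one strain background in vitro. She must measure f herself.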